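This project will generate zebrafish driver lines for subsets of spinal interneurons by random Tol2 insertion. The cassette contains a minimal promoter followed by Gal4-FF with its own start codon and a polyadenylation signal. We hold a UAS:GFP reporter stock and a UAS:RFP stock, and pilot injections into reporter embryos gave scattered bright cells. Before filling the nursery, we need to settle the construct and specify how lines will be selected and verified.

Keep Gal4-FF and run the screen as designed.

Activator strength becomes a serious concern when Gal4 lacks a start codon and exists only as a fusion to a trapped protein. There, modest expression and an attached partner probably leave Gal4-FF below detection, so a small screen can fail and Gal4-VP16 is the default. Our cassette supplies its own start codon and makes free Gal4-FF, an arrangement in which it works well. Rebuilding would cost time and give up the lower toxicity of the attenuated activator.

The work will proceed as follows.

1. We will inject about 25 pg of plasmid with 25 pg of transposase mRNA into one-cell UAS:GFP embryos. Uninjected siblings will show the reporter's background.
2. We will inspect embryos at three days under fixed imaging settings and raise healthy ones with clear fluorescence. Their patterns are mosaic, so we will not treat them as predictions of inherited expression.
3. We will cross each adult founder to UAS:GFP fish and examine the offspring at consistent ages. Each distinct, reproducible pattern will be recorded as a candidate, with priority given to restricted spinal expression.
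4. We will estimate yield as useful lines divided by founders screened, starting with the first crosses. The number still to screen is the number of lines still needed divided by that yield.
5. We will outcross carriers until each pattern segregates as a single insertion, then map it by inverse PCR and confirm linkage to expression. An in-frame fusion is not required, and activation by nearby enhancers is the intended outcome.
6. We will cross retained lines to UAS:RFP to confirm that they drive an independent reporter in the same cells. We will repeat this for any line whose GFP fades, to distinguish reporter silencing from loss of driver activity.

For each line, we will report its insertion site, the labeled cells, and the stability of its pattern across generations.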